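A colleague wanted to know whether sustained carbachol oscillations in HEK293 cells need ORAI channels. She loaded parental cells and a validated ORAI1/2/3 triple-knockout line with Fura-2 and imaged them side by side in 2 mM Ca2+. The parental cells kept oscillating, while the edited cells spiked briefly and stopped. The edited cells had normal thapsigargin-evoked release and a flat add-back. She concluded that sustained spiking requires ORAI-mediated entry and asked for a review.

Her reading is sound. A flat add-back can mislead when a dominant-negative pore mutant is used, because native subunits remain and may pass enough undetected Ca2+ to maintain spiking. ORAI1-E106Q, for example, can spare oscillations in HEK293 cells while largely stopping them in HSG cells. Her line lacks all three isoforms, so there are no ORAI channels left to leak. It is already the zero-entry reference, and she recorded it in the oscillation assay itself. The brief initial spikes fit release from stores. She can write up the result as planned.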